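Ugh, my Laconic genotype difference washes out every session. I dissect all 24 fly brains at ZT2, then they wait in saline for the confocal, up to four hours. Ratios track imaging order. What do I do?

Fix each brain as you dissect it. Lactate most likely drifts in saline, swamping your genotype difference. Laconic differences can survive brief cold fixation, possibly because it holds the sensor's conformation. Alternate genotypes, give each brain an identical 30 to 45 minutes in ice-cold 4% PFA, rinse, mount alike and image that day. The signal may shrink, so first check that brains given 0 or 40 mM lactate beforehand still differ afterwards.

If they don't, stay live and stagger dissections so each brain waits about ten minutes. Image six to eight within an hour of ZT2, and pool days or offset your incubators. Use fresh, oxygenated HL3 with constant sugar levels.

Microscope drift is the other candidate. Warm the lasers for an hour, then image a fresh brain last. If it resembles the first ones, waiting is the culprit.

Your existing data may be salvageable with imaging order as a covariate, provided genotypes were interleaved.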